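When does agreement between repeats mislead?

Tests for weak gene flow can agree across several trios of species, yet change verdict when more species enter the analysis. The reason is uncertain, but may involve sequences that blend the two parental copies.

Similarly, the neural network layer that best matches a brain region can stay the same across listeners but differ between scoring methods, which weight features differently. In both, the repeats preserve a choice on which the answer depends.

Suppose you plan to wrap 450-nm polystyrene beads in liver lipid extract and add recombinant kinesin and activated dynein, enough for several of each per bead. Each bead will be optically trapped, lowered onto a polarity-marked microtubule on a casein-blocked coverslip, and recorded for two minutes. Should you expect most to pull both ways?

This recording preserves the bead's orientation, much as those analyses preserve a set size or scoring method. On similar beads with two-lipid coats, few pull both ways in one placement, probably because rotation is hindered and little surface reaches the track. Suspect the same undercount with your coat.

One-way stalls identify only the motors engaged in that orientation. Unlike conflicting analyses, opposite results here combine into an answer, so check as follows.

1. Allow about 45 seconds for activity and record several stalls.
2. Lift the bead clear and switch the trap off briefly, watching it tumble.
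3. Retrap it and retest on the same microtubule.
4. Assign "both" after clear stalls each way.
5. Count placements as trials, requiring six active ones before assigning a single motor type, or fourteen if directions split 80:20.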